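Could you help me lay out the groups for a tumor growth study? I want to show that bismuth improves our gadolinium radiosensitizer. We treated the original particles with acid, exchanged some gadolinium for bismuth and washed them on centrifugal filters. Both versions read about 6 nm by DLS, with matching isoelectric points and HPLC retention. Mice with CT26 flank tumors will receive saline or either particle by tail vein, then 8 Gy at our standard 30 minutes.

What stands out is that you reprocessed a particle sitting at the renal filtration threshold, roughly 6–8 nm. Acid and washing may deplete the smallest particles, and an extra nanometer or two can prolong circulation by hours. DLS weights by diameter to the sixth power and can overlook that loss, while charge and retention do not establish clearance. Your groups therefore depend on first finding when to irradiate each formulation.

1. Run the two side by side by Taylor dispersion with ICP-MS detection. Fit a sum of Gaussians to distinguish particles from fragments. For each component, calculate D = r²t/(24σ²) from capillary radius r, mean elution time t and temporal variance σ². Convert to diameter with kT/(3πηD), using thermal energy kT and viscosity η.

2. Even if sizes agree, give each formulation at treatment dose to CT26-bearing mice. Take at least three per formulation at 30 minutes, 1, 4 and 24 hours and 7 days. Assay both metals in blood, tumor, kidney, liver, spleen and normal tissues within the field.

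3. Assign each formulation a time when tumor metal is still high but blood and adjacent tissue have dropped. This is the decisive step. Both could peak early in tumor while one still circulates enough to amplify dose in healthy tissue. Sample more closely if clearance happens between points.

4. Compare tissue bismuth-to-gadolinium ratios with the injected ratio. Agreement supports stability without proving it. Follow up higher liver uptake with enzymes and histology.

5. Now build the efficacy groups. Alongside your controls, test each formulation at its own interval. If those differ, add groups irradiated at a shared interval, or you may credit bismuth for an effect of timing and exposure.

Evidence for this processing effect is narrow, and size is only its proposed cause, so take your intervals from your own curves.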